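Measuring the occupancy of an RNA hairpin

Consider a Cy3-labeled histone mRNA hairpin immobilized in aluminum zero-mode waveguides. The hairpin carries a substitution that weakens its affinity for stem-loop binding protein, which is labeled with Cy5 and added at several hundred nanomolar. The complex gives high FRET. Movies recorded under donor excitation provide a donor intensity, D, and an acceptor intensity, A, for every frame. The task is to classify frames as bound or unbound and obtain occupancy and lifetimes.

Make a donor drop a condition of every binding call. Do this by calculating M = A × (D − D0)², where D0 is the same molecule's unbound donor intensity.

This matters because labeled protein adheres to waveguide surfaces and contributes a wandering acceptor signal, even when only the donor is excited. Subtracting a constant cannot remove it. Aluminum also quenches Cy5, so true complexes may reach an efficiency, A/(A + D), of only 0.5–0.6. Stray light of about 0.4 × D0 then crosses the midpoint cutoff, creating false events and joining real ones. A hidden Markov model of efficiency shares this fault. Adhering protein leaves the donor unchanged, however, and so barely affects M.

Work through each trace in order.

1. Correct for background and bleed-through. Acceptor drift beside a flat donor indicates sticking.
2. Remove donor blinks and bleaching, recognized by the donor falling to background, below its bound level. Total intensity is a poor guide because sticking inflates it.
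3. Take the median of the upper donor plateau as D0.
4. Compute M for every remaining frame.
5. Place one threshold between the baseline and clearly anticorrelated events, and call frames above it bound. Start at one eighth to one quarter of the bound level, the value calculated for a half-occupied frame, provided this clears the noise. Never pool raw scores across wells, since M scales with brightness cubed.

Overlay the calls on both channels and look for opposing steps at each boundary. A nonbinding hairpin with the working concentration of labeled protein should give essentially no events. For simple binding, adding protein should speed association without altering bound lifetimes.

These checks are needed because the method rests on example traces from one system, without measured error rates. It needs a stable D0, can miss low-FRET binding, and cannot give distances. Where acceptor baselines are flat, a midpoint efficiency cutoff suffices.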